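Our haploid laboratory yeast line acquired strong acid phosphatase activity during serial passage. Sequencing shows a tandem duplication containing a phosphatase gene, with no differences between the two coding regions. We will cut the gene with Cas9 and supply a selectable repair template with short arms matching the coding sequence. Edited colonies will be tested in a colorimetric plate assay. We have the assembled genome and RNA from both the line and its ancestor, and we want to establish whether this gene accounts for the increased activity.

Analysis will be grouped by the copy edited. The guide and template match both copies, but the two edits may be recovered at very different rates. Pooling colonies could hide the fact that the copy responsible was never disrupted.

**Context.** We will inspect the new junction for a strongly transcribed gene pointing toward the second copy with no terminator between them. We will also measure transcript against the ancestor. Dosage predicts about twice as much, so a far larger increase will warn that the copies may differ.

**Genotyping.** Before interpreting any activity, we will pair a primer downstream of the cut with one upstream of the duplication for copy one, and with one spanning the junction for copy two. Product sizes will locate the marker. We will sequence apparently unedited products, since Cas9 can leave small indels. Double edits will form their own group. Clones that have lost the duplication, which cutting within repeats encourages, will be set aside.

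**Recovery.** We will type about twelve clones from separate transformations. If one copy is never disrupted among n clones, the 95% upper bound on its share q is 1 − 0.05^(1/n), or 22% for twelve. Finding it with 95% confidence takes ln(0.05)/ln(1 − q) clones, or 59 at a share of 5%. Because q could be zero, one-sided recovery will trigger a redesign, with one repair arm anchored in sequence specific to the missing position. That may also fail, so its products will be genotyped too.

**Indirect evidence.** We will compare reporters with no promoter, the native promoter, and the junction plus that promoter, checking growth for reporter burden.

**Conclusions.** If both single mutants appear, we will compare them directly. Otherwise, unchanged activity will show only that the disrupted copy is dispensable in this assay. A stronger junction reporter would implicate copy two, but necessity requires its disruption. Failure to recover an edit will not be reported as lethality.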